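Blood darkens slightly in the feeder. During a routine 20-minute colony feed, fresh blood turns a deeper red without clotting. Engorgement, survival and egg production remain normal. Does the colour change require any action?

No, you don't need to do anything. Slight darkening without clotting is normal during a feed, and your engorgement, survival and egg production show that the blood is doing its job.

The likeliest explanation is that haemoglobin is giving up some oxygen as the blood sits warm and still, which shifts it from bright to deeper red. Red cells also settle towards the membrane and can make that layer look darker. Neither matters to the mosquitoes over 20 minutes.

Carry on with your usual routine, gently inverting the tube before filling so that each feeder gets a similar share of cells. It would only be worth investigating if the blood turned chocolate brown or thickened, or if feeding or egg numbers fell. In that case, check that the blood in the feeder is at about 37°C, since overheating can cause those changes, and try a fresh batch.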